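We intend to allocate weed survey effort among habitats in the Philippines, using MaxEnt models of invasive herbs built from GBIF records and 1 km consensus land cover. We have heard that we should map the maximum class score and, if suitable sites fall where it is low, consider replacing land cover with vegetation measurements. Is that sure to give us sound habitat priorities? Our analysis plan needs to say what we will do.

No. The map is a workable screen, but it cannot identify a cause, and replacing the layers is an unproven remedy.

Rationale. For invasive herbs in Southeast Asia, suitability mostly declines with rising scores across contrasting classes, a finding based on viewing model output without statistical testing. Low scores mean either scarce cover or conflicting source maps, so priorities taken directly from the curves are unsafe.

Screen. We will review marginal curves, starting above 5% permutation importance. We will then exclude open water, map each pixel's maximum score, and compare it with suitability by eye.

Predictors. We will examine a sample of low-maximum presences in finer imagery. Uniform cover would point to classification problems, and we would first try quantitative measures of vegetation structure or function instead. Real mosaics would fit preference or collection bias, and we would keep the layers, since removal could sacrifice habitat signal.

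Allocation. We expect many suitable sites to have low maxima. We will survey these as an "uncertain or mixed cover" stratum, and cut no habitat's effort solely because its curve falls.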